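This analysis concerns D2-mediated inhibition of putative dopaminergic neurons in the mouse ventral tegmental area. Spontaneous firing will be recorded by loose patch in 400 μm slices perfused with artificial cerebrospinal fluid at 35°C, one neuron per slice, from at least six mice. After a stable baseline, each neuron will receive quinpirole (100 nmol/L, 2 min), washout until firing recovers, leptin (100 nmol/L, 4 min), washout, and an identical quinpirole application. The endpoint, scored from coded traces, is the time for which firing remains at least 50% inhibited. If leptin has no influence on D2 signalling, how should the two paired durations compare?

We're comparing each neuron with itself, so we need to ask whether the first quinpirole application changes the second. D2 autoreceptors can desensitize, which would shorten the second response and look like attenuation by leptin. For that to mislead us, a substantial loss of signalling would have to persist through recovery of firing, four minutes of leptin and another washout. Lasting desensitization is mainly a concern with high concentrations or prolonged exposure, whereas we're giving 100 nmol/L for two minutes. Loose patch also leaves the cytoplasm intact, so we avoid the rundown caused by whole-cell dialysis. Any shortening is likely to be small.

We should also consider the opposite effect. Quinpirole leaves a 400 μm slice slowly, so leftover drug could prolong the second response. However, we wait for firing to recover, which tells us that the residue is already barely effective, and then we perfuse for several more minutes. Slow washout will make both responses outlast the application, but it should do so about equally.

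If leptin has no influence, we should therefore expect approximately equal durations, with a second-to-first ratio near one and no substantial systematic shortening. A few neurons given vehicle in place of leptin would document that repeatability, but the expectation stands.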